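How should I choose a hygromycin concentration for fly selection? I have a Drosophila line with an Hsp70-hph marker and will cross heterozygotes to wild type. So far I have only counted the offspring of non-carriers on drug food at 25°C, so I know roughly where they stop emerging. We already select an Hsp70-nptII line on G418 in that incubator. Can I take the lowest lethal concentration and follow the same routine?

That concentration may kill your carriers too. Leaky Hsp70 expression can be enough for G418, puromycin or blasticidin while being inadequate for hygromycin. Reducing the dose then risks escapers, so plan to induce the marker.

Set up three pairs per vial at 25°C. After 24 hours, stand the vials three-quarters deep in a 37°C bath for 30 minutes, which heats the brood while helping the parents survive. Repeat on days 3, 5 and 7, remove the parents, and count adults through day 21.

Calibrate heat and dose together. Run your cross and non-carriers through a dose series including vehicle, with and without shocks, using four vials per condition. Relative survival is adults on drug divided by adults on vehicle under the same heat treatment. Take the lowest dose that kills every non-carrier while leaving the cross near 50%, and confirm survivors by PCR.

Keep the unheated comparison, because the hygromycin evidence rests on one cassette at one site. A strongly expressed insertion might manage without heat.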